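Variant filtering aims to find the mutation that makes a cell line sensitive to heat. Keeping only amino acid changes in essential genes can eliminate it, because cells may have wholly lost a protein that they need only when hot.

Model selection aims to find a receptor structure for computational drug screening. Keeping only models that hold a ligand as the crystal does can eliminate the best, possibly because an unconventional pocket fits other compounds well. Each shortlist assumes that all true cases resemble the familiar ones.

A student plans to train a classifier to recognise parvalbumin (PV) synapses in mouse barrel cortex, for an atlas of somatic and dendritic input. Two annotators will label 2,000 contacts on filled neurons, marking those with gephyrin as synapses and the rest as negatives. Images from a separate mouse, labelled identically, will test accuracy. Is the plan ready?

Here too, a single expected trait settles membership, so real exceptions are all filed as failures.

| Search | Required trait | Real case lost |
|---|---|---|
| Mutations | Altered essential protein | Complete gene loss |
| Models | Crystal pose | Useful unusual pocket |
| Synapses | Gephyrin | Synapse with little or none |

About a tenth of dendritic PV synapses would be mislabelled, and a fifth to a third of somatic ones. The atlas would underrate somatic input, and the test set, sharing the error, could not expose it.

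Change the labels before training. Positives should be PV boutons with a presynaptic marker, such as synapsin, within 0.15 µm of GABA-A receptor α1 on the cell. Missing gephyrin must never make a contact negative. Test against synapses identified independently, ideally by electron microscopy, and report false negatives for soma and dendrites separately.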